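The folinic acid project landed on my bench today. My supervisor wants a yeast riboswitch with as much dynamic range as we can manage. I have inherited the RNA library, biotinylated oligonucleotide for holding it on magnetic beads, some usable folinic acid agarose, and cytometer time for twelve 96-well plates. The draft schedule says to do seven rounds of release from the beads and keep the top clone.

That top clone could be merely the best RNA able to dock. Capture-SELEX washes out aptamers whose fold hides the docking site, even superb regulators.

I will therefore run ten rounds on the agarose in parallel, keeping the pools apart. When bead-derived hits start repeating, my remaining plates go to individual late column clones, however unresponsive those pools seem. By the 3/f rule, 750 clones give me a 95% chance at a one-in-250 switch. The payoff is poorly established, so I will retransform both arms' leaders and compare their fold repression.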